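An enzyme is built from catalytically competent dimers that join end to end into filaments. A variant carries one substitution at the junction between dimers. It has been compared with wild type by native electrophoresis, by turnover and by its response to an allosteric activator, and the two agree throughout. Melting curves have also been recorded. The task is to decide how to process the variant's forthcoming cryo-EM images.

Consider what generates each signal. Total rate equals free dimers times their turnover, plus polymerized dimers times theirs. When the turnovers are similar, with or without activator, rate cannot reveal the polymerized fraction. Bands, meanwhile, report association inside a gel. All three matches therefore permit a grid of almost entirely free dimers, which tracing would miss.

Polymerization depends on junction contacts, so position is the better clue. A negative ΔTm (variant minus wild-type melting temperature) strengthens suspicion without proving loss. Hence blob-pick dimers first, boxed at 1.5–2 times their length, without helical symmetry, and trace only if filaments appear.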